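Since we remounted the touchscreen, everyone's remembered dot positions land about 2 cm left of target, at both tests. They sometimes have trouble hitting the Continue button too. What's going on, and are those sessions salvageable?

The touch calibration is almost certainly off, since the Continue button is affected too. The sessions are probably salvageable.

1. Before changing anything, tap nine visible targets across the screen several times from the participant's seat, saving the coordinates. This shows whether the shift is constant or includes stretching.
2. Fit a linear mapping from recorded to true coordinates, apply it to all sessions since remounting, and recompute errors. The offset won't simply cancel between tests, because distance is nonlinear.
3. Recalibrate and repeat the check. If the shift persists, check display scaling and viewing angle.

If participants saw displaced markers or feedback, they may have compensated, so analyze with and without those sessions. A brief target check before each session will catch any recurrence.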